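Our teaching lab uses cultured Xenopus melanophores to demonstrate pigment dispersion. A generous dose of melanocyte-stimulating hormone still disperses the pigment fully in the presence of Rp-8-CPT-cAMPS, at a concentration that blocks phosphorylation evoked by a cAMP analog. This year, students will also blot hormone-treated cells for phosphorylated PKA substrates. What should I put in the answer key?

A whole-cell blot sums many PKA pools, while full dispersion may need only a little of that activity. Predict that the antagonist will partly reduce hormone-evoked bands. Judging by pigment alone would understate the inhibition.

Run unstimulated and hormone-treated cells with and without antagonist, plus analog controls matched for uninhibited band strength. Have students calculate inhibition as 1 − (gain over basal with antagonist)/(gain over basal without it), and score dispersion separately. This expectation is borrowed from limited work in smooth muscle, so try the blot yourself before printing the key.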